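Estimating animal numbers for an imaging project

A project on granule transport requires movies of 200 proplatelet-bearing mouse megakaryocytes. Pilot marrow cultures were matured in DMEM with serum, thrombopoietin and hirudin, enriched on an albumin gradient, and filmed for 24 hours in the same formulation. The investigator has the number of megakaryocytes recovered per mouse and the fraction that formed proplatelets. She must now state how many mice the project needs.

Scaling directly from this pilot could overestimate the mice required, because serum during filming lowers proplatelet yield. Mature the cells in serum, then wash them into warm, serum-free DMEM immediately after enrichment. More form proplatelets within 24 hours, apparently through G1 arrest, even without the hirudin that marrow cultures normally need.

Because laboratories report mixed results, compare both media across three independent preparations, checking survival and granule movement. Then divide 200 by the number of filmable proplatelet-bearing cells per mouse, round up, and allow for serum-containing controls, since starvation alters tip morphology.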